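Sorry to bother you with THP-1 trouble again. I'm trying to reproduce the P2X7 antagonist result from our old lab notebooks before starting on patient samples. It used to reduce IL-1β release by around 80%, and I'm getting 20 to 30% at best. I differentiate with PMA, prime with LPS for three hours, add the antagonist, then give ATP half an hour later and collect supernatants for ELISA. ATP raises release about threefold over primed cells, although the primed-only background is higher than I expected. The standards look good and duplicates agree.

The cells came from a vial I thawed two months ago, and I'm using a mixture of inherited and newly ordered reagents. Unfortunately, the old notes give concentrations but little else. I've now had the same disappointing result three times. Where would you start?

I'd start with the cells, as your high background suggests IL-1β release that doesn't depend on P2X7. With threefold stimulation, even perfect block would reduce the total by only 67%. Subtracting background only brings your inhibition to 30 to 45%, though, so I'd suspect the antagonist stock too.

Run one plate comparing old and freshly dissolved antagonist at 0.1, 1 and 10 times the notebook concentration, against 1, 3 and 5 mM ATP. Make the ATP fresh and adjust it to pH 7.4, since acidic stocks can injure cells independently of P2X7. Replace the medium after priming to remove accumulated IL-1β, add antagonist in serum-free medium to reduce protein binding, and collect 30 to 45 minutes after ATP. Include vehicle, primed-only wells, an LDH reading and a reference antagonist such as 10 µM A-740003.

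If only the fresh stock and reference work, discard the old stock. If only the reference works, check your compound's identity and potency at human P2X7. Some blockers weaken even in serum-free medium, so make that check by patching or ATP-evoked dye uptake, comparing drug in fresh saline with drug incubated in your medium for the assay's duration, each against its own vehicle. If nothing blocks and LDH is high, suspect cell damage.

Meanwhile, thaw an early vial and test for mycoplasma, because THP-1 cells can drift over two months. Try gentler differentiation with 10 to 25 ng/mL PMA for 24 hours, then 48 hours of rest. Save the patient samples until the reference blocks reliably.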